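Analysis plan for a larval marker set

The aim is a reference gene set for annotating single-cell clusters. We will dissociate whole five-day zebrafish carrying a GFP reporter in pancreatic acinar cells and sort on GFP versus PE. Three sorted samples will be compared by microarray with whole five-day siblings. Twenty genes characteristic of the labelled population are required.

Digestive enzymes at the head of a whole-larva sort are a warning when the labelled cells belong to another organ, such as neuromasts, whose real markers can then lie around rank 100 or lower. Here the reporter labels acinar cells, which make those enzymes. Elastase enrichment is therefore the expected sign of a successful sort, and it gives no reason to alter the gate or search unusually deep. We will rank by enrichment, work down from the top with routine whole-mount in situ confirmation, and retain the enzyme genes among our twenty.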